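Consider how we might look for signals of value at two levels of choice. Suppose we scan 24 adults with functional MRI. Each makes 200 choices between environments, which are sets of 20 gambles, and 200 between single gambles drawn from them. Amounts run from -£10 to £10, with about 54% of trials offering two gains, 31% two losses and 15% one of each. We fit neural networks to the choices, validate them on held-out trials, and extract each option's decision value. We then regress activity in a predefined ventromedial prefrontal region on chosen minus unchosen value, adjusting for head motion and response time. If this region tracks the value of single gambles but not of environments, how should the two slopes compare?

We might wonder whether mixing gains and losses could cancel a real signal. That would require activity to follow the size of the stakes regardless of sign. In a region tracking value, however, choosing a smaller loss over a larger one gives a positive difference, just as choosing a larger gain does, so both trial types support the same slope. Adjusting for response time limits the contribution of difficulty, and held-out validation gives us reason to trust both sets of values. We should therefore find a positive slope for single gambles and a slope near zero for environments, with the gamble slope larger when we compare them directly within participants.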